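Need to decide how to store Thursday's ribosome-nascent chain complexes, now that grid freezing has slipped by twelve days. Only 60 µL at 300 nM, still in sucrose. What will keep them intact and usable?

Snap-freeze them now and store at −80 °C, since twelve days on ice risks peptidyl-tRNA hydrolysis and aggregation.

1. Leave the sucrose in as a cryoprotectant, and keep the magnesium and any stalling ligand unchanged.
2. Freeze two 27 µL aliquots and a 6 µL test aliquot in low-binding tubes in liquid nitrogen.
3. A few days beforehand, check the test aliquot for peptidyl-tRNA on a neutral Bis-Tris gel or blot, and for aggregation by negative stain.
4. On the day, thaw one aliquot and remove the sucrose, which spoils contrast, with a small desalting spin column equilibrated in grid buffer. Pelleting risks losing too much.

Each large aliquot should make six to eight grids at 3 µL. If recovery is poor, use thin continuous carbon, which works at around 50 to 100 nM.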